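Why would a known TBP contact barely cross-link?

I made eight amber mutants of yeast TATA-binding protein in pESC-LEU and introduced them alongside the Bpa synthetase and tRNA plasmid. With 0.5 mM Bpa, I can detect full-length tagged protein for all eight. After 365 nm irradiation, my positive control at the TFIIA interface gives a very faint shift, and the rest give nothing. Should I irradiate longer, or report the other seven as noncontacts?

Do neither yet, because more light cannot cross-link protein that lacks Bpa. Suspect your backbone first. Look 463 nucleotides upstream of the LEU2 start codon and you will find the start of a leucine tRNA gene, which is reported to cut Bpa incorporation severely in pESC-LEU. Nobody has established why. If it causes amber misreading, some of your full-length protein could contain leucine instead.

Take the empty vector, make sure HpaI and SfoI have no sites outside that gene, and drop out the piece between them. Both ends are blunt, so the purified backbone will self-ligate. Once you have sequenced the junction and checked leucine selection, move your positive control into it. Don't just borrow another LEU2 vector, since it may carry the same gene.

No fold change is established, so run the old and new control plasmids side by side, with and without Bpa and light. Plenty of full-length protein without Bpa means readthrough. When the control gives a clear shift requiring both treatments, transfer the other seven alleles and retest them.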